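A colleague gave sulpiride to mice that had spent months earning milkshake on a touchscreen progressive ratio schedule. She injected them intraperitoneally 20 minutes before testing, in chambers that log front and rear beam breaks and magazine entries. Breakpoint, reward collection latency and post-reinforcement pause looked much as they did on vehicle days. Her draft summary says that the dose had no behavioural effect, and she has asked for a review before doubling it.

The summary goes beyond what she has checked. All three measures come from a heavily practised routine, and a dopamine antagonist can reduce spontaneous movement while that routine stays intact. Even collecting the milkshake is a trained, cued act, so a mouse can collect promptly while moving perhaps a quarter less overall. She should do the following before changing the dose.

1. Write separate predictions for trained and spontaneous behaviour. Sulpiride enters the brain poorly, so exposure at 20 minutes may be marginal. Expect lower activity even if breakpoint and latencies hold.

2. Calculate beam breaks divided by session minutes for each mouse, keeping front, rear and magazine rates apart. Sessions end when mice quit, so raw counts partly reflect time in the chamber. Compare each rate with that mouse's vehicle rate. This is the check most likely to change her conclusion.

3. If rates fell, report the drug as active and pilot a longer delay, such as 40 minutes, before giving more.

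4. If breakpoint then drops, look at where activity changed. A fall confined to the front, near the screen, suggests reduced task engagement. A fall in every zone suggests general motor suppression, and the lower breakpoint cannot then be assigned to motivation alone.

5. Check the conclusion with another antagonist at the same receptor, such as raclopride. Give it its own vehicle sessions, because baseline breakpoints can shift by as much as a drug effect. Avoid planning around effect sizes from lever tasks, which are often larger.

The evidence for this pattern is limited, and protection by training is a plausible explanation that remains unconfirmed. Lower activity also does not prove an action in the brain. She should establish afresh which measure falls first if she moves to briefly trained mice, harder responses or another drug class.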